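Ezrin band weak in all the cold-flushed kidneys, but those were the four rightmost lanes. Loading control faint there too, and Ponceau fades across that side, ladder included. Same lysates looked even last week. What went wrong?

This is almost certainly uneven transfer on the right side of the blot. The ladder faded too, and it has nothing to do with your lysates or how much protein you loaded. Together with last week's even result, that means the samples are probably fine and this blot tells you nothing about ezrin after cold flushing.

The likeliest cause is poor contact, from flattened sponges, a warped cassette or an unevenly seated semi-dry lid. Replace tired pads or add a sheet of filter paper so the stack is snug, and roll each layer, since trapped air also blocks transfer, though usually in sharper patches. Next, that side may have been short of buffer or incompletely wetted. Soak the papers fully, wet PVDF in methanol until uniformly translucent, and keep the whole cassette submerged. Less often, a dirty plate or damaged electrode wire gives an uneven field, so clean and inspect those.

If you still have the gel, stain it with Coomassie. More protein left on the right confirms failed transfer, whereas an evenly emptied gel points to poor binding on that part of the membrane. Otherwise, transfer a gel with prestained ladder at both edges and in the middle. If the same side fades with fresh pads, try another cassette or unit.

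Rerun the same lysates with control and cold-flushed samples alternating, so that position can't masquerade as treatment. For ezrin, at about 80 kDa, 10 to 20 µg per lane on a 10% gel is a good start, with wet transfer at 100 V for 60 to 90 minutes in cold Towbin buffer. Photograph the Ponceau before blocking and continue only if it is even. Don't try to rescue the current blot by normalizing, because transfer losses vary with protein size.

Should ezrin remain low on an even blot, check the insoluble pellet as well, since ischemia changes its association with the cytoskeleton and therefore how much you extract.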